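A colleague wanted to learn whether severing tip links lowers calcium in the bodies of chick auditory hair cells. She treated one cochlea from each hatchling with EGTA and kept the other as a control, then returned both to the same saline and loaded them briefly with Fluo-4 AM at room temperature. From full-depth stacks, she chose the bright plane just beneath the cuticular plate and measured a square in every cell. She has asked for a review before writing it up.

Measuring the bright region nearest the channels is the usual choice, but much of its light apparently comes from dye trapped in organelles. It persists after tip links break, despite her gentle loading. A trapped fraction f turns the true ratio r into f + (1 − f)r, so her squares could show little change even if the cytosolic signal halved.

Her stacks can be reused if the somata are unsaturated. She should reslice them lengthwise and inspect intensity profiles from both ears to locate the puncta. Each new box should cover the lower half of the soma, ending just inside the basal pole. If puncta extend further down, she should lower the top edge equally in both groups. She should exclude very bright, extruding cells and splayed bundles by morphology, score bundles separately, and divide mean box intensity by the control ear's mean.

She can expect about half of control fluorescence, though this is no calibrated concentration. Should bundles dim while somata hold steady, she must check her boxes for puncta before claiming that calcium is unchanged.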